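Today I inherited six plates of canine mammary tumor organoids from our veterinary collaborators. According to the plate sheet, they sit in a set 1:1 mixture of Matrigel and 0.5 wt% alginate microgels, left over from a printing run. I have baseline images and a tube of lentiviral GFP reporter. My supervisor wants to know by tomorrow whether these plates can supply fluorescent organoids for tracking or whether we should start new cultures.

I should try labeling these plates before replacing them. My instinct is to expect almost nothing, as with set Matrigel, but this composite largely removes that barrier. Textbook alginate pore sizes would mislead me too. I will add vector to the medium in a few wells at several doses, with vector-free, pure Matrigel and suspension-transduced controls, and count green organoids after a few days. Most could be positive, though perhaps only in some cells. That expectation comes from human breast cancer organoids with one reporter, so my canine pilot will decide.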